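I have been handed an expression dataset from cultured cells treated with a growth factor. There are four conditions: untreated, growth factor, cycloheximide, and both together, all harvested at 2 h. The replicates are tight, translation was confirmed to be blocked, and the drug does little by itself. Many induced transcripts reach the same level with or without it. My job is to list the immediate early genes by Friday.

A quick list of everything that survived the drug could include second phase genes. Cycloheximide activates stress kinases and stops feedback repressors from being made, so RNA that was down by half at 1 h may catch up by 2 h. None of my reassuring controls would reveal that.

I need an earlier harvest. I will locate each transcript's first rise with a 0.5, 1, 2 and 4 h stimulation, then repeat all four conditions at onset and later. Wherever induction is significant, inhibition is 1 − (B − U)/(S − U), using linear values for both agents (B), untreated (U) and stimulus (S). I will also substitute the drug-only value for U in the numerator and flag changed calls.

Staying below 20% from onset means immediate early. An early loss of 20–80% means probable second phase, whatever happens afterward. Above 80%, with no drug-only effect, means clear second phase. These cutoffs are conventions, and the evidence for catch-up is narrow, so I will plot my own curves to look for it.

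Friday's list will say "cycloheximide-resistant at 2 h, class unresolved."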